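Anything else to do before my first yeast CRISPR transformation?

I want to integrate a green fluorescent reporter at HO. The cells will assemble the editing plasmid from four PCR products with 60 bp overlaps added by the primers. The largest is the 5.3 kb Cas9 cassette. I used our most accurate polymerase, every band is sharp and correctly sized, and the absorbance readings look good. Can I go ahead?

Best answer: Check the ends first. Long products can lack their overlaps, and a gel won't reveal 60 missing bases in 5.3 kb. Yeast can then close the plasmid without Cas9 and grow unedited.

Re-amplify each purified, diluted fragment with 20-nucleotide primers matching its outermost bases. Your tailed primers would rebuild whatever is missing. Include water and, ideally, a correctly assembled plasmid as controls. If only the plasmid amplifies, remake that fragment with another polymerase, such as PrimeSTAR GXL, despite lower fidelity. Evidence for that choice is limited, so retest.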